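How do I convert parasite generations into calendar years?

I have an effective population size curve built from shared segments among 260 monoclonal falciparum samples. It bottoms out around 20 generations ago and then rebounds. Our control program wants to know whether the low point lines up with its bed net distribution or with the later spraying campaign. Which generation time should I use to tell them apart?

Don't date that low point yet. IBDNe can dip there without any population change, partly because immediate relatives share segments less than 1.5 generations old. Accurate calling doesn't prevent this, and a longer minimum length retains those segments while degrading the older curve.

Experience across labs is mixed, so test it by simulating your sampling under a smooth history and refitting after deleting segments that young. Deletion usually flattens much of the dip, but is hard to reproduce in field samples, where ages are unknown. Credit neither campaign without independent evidence of a bottleneck.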